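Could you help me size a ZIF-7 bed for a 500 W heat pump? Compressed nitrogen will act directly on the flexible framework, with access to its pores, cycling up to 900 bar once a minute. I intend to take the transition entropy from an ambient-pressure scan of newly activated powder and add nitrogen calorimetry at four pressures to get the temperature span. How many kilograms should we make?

Your entropy will come from powder that has never been pressurized, while your pressure points will come from powder that has spent hours in nitrogen. For ZIF-4(Zn), those are different materials: kilobar runs lastingly raise its transition by about 50 K and cut its entropy change per gram roughly tenfold. An inactive dense polymorph accounts for some of the loss. My own view is that trapped nitrogen explains the rest, and the shift. ZIF-7 might change too.

Take a wide ambient calorimetry scan and a room-temperature diffraction pattern before and after your full operating protocol. If either changes, set the fresh data aside and follow the transition through longer exposures. Fit dT/dp to pressurized points only, and confirm slope and heat by isothermal pressure sweeps.

You need 30 kJ per cycle, so the ideal minimum mass is 30 kJ/(TΔS). Use ΔS per total mass of exposed powder, since inactive material also fills the bed. Hold off on the large synthesis until a small exposed batch gives you that number.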